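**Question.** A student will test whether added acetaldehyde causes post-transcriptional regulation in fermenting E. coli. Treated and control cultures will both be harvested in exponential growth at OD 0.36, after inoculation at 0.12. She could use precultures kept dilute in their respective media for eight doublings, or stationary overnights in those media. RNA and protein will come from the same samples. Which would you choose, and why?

**Model answer.** An obvious concern is comparing different growth phases at harvest, but both cultures will be exponential and equally dense. The subtler issue is that measurement comes shortly after a change of environment. Physiological states take time to decay, so matching the endpoint need not cancel what came before. Natural killer cells taken straight from stimulating culture can sicken recipient mice despite washing, probably because their activation travels with them.

Here the lasting state is the proteome. Transcripts turn over in minutes, but most proteins are lost by dilution, and a third of the harvested biomass is inherited. Fermenting E. coli adds a possible complication: untreated overnights accumulate acetaldehyde and can express detoxification genes more strongly than ones that have cleared added aromatic aldehydes, and a similar reversal might occur with added acetaldehyde, though this is untested. Protein ratios would be pushed downward, suggesting regulation that isn't there.

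Higher mRNA with unchanged protein may therefore reflect an inherited surplus in the control. Although the evidence is indirect, neither medium matching nor the absence of classic stationary-phase genes rules this out. She should choose the dilute precultures, since eight doublings reduce even a twentyfold level to within 10% of baseline. She should also measure discordant proteins in each inoculum and sample again after further dilution, favouring post-transcriptional regulation only where the gap persists or the starting levels cannot account for it.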